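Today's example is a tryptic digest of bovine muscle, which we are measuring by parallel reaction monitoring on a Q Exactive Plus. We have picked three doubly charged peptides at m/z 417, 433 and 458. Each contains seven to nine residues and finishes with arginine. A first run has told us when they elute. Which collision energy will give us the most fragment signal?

The peaks we integrate arise when precursors strike gas molecules, break apart and leave fragments that survive to detection. A short peptide with a mobile proton needs very little encouragement. Push harder, and you probably just break its fragments again.

Now, habit says to explore around NCE 27. Multiply 27 by 433 over 500, then by 0.9, and you get a direct energy near 21. But these peptides usually do best at 10 to 12. Even trying 17 leaves you too high.

So begin at 10, which is as low as this instrument goes, and add 2 with each injection until the signal clearly drops. Plot roughly ten strong fragments and their sum. Don't wait for a bell shape! You may see only a downhill slope, and then you report the maximum at the instrument limit.

Finally, find a clean quantifier in the muscle digest, choose its best energy while keeping qualifiers measurable, and compare with NCE 27 in triplicate. We check because this starting range rests on rather few peptides.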